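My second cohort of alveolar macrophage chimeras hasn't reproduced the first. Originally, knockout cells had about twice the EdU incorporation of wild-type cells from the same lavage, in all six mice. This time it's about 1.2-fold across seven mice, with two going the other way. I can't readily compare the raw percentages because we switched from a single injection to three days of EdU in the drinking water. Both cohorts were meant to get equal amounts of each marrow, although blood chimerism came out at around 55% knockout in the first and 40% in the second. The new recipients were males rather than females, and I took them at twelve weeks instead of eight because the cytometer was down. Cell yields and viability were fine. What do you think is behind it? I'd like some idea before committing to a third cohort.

My best bet is the later harvest, with the EdU change close behind. Both could shrink a real difference, so I wouldn't write off the first result.

1. The advantage may be strongest during repopulation. At eight weeks, donor macrophages may still have been expanding, whereas by twelve a full niche could restrain both genotypes. Returning to eight weeks would restore the effect.

2. Longer labeling may have compressed the ratio. A pulse catches cells in S phase, while three days counts everything that entered it, letting slower cells catch up if the dividing pool approaches saturation. Alveolar macrophages normally turn over slowly, which is why I put this second. Water dosing can also give dim, uneven labeling. Going back to the injection fixes both problems.

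3. Recipient sex could matter, but I'd pursue that only after the other two. Use females again for now.

The shift from 55% to 40% chimerism is probably too small to explain much. Fewer knockout competitors could let wild-type cells divide more and narrow the ratio, but that is speculative in the lung. To check, you would compare their EdU uptake with that in parallel all-wild-type mixed chimeras.

Before using more mice, look at the second cohort's raw percentages on their own. If both genotypes are heavily labeled, say above 50%, compression becomes the favorite. If they are around 5 to 15% with clearly separated positives, saturation is unlikely and timing looks better. Then compare the knockout to wild-type ratio in lavage with that in blood, ideally monocytes, for each mouse. Strong lung enrichment at twelve weeks despite similar EdU uptake would suggest an earlier advantage that has faded. Ki-67 staining of any saved cells from both cohorts would also give you a comparison independent of dosing.

For the third cohort, I'd make twelve females from one marrow mix and take six at eight weeks and six at twelve, using the original injection dose and harvest interval. If the percentages suggest saturation, compare the two labeling methods at eight weeks instead. Should the original conditions also give about 1.2-fold, treat the twofold result as a probable overestimate.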